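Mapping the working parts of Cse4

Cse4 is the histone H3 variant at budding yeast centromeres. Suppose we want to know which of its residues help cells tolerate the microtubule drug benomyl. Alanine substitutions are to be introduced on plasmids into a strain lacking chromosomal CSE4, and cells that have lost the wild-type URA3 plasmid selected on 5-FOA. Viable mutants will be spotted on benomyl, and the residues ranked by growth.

Treat that ranking as provisional. Some budding yeast H3/H4 mutants lose sensitivities, and others grow worse, when their alleles move from integrated library strains to plasmids in another host. Which version better reflects the substitution is unsettled, so Cse4 deserves checking too.

Integrate each candidate at CSE4 in a verified haploid, and build a wild-type control with the same marker. Spot several independent, sequenced integrants beside that control. Then backcross and score the spores for marker and benomyl response. Put a residue on the map only when the two are inherited together.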